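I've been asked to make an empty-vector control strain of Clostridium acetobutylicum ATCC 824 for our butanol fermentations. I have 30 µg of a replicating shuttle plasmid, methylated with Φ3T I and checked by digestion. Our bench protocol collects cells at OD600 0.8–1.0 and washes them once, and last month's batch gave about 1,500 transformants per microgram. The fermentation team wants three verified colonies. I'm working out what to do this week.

Is 1,500 per microgram enough? It would hold me back with a large library, or with a non-replicating vector that has to recombine to survive. For those jobs I would harvest at OD600 0.2–0.25, grow about five times the volume and wash twice. That approach has had uneven results between laboratories, so I would test it with a replicating plasmid before depending on it.

But this plasmid replicates, and the request is for three colonies. Ten micrograms should give around 15,000. Yield doesn't limit this job, so I'll follow the bench protocol.

1. I'll start serial dilutions overnight in 2×YTG, anaerobically at 37°C, and leave buffer and plates in the chamber to lose their oxygen.
2. In the morning I'll inoculate about 60 mL from a tube that is still growing well and take it to OD600 0.8–1.0.
3. I'll spin at 5,000 × g for 10 minutes at 4°C and wash once in ice-cold anaerobic buffer containing 270 mM sucrose and 10 mM sodium phosphate at pH 7.4.
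4. I'll resuspend in about 2 mL of that buffer and mix 590 µL with 10 µg of plasmid in a chilled 4 mm cuvette. A second cuvette gets cells without DNA.
5. After two minutes on ice, I'll pulse each at 2.0 kV, 25 µF and infinite resistance.
6. I'll add 1 mL of warm 2×YTG, transfer into another 9 mL and allow one to three hours at 37°C.
7. I'll pellet the cells, resuspend in 0.5 mL and spread undiluted and diluted samples on selective plates for anaerobic incubation.
8. Provided the no-DNA plate stays clear, I'll restreak six colonies, confirm the plasmid by PCR and stock three.

Even a batch ten times worse than last month's would leave me far more colonies than I can use.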